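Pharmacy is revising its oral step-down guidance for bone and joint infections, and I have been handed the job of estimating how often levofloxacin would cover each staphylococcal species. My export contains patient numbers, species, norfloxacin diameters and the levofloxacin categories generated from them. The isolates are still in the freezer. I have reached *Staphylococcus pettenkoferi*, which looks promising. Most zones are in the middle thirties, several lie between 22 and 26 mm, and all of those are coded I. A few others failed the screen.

My coverage figure will be only as good as those I codes, and none of them comes from testing levofloxacin. They simply mean that norfloxacin reached 17 mm. This species normally gives around 36 mm, which leaves room for a resistant isolate to lose over 10 mm and pass. If I count the rows in the twenties as covered, I may make the drug look more dependable than it is. Good control records would not have revealed that.

I will keep one isolate per patient and verify the identifications. Then I will change every passing result under about 30 mm to pending and retrieve those isolates for levofloxacin minimum inhibitory concentrations (MICs) by broth microdilution. I cannot just recode them as resistant, since a small zone is not proof. The screen failures need MICs too, as they might resist only norfloxacin. Given that this guidance concerns bone infection, I will include the large zones as well.

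Using EUCAST version 15, I will count anything above 1 mg/L as resistant, and anything above 0.001 up to 1 mg/L as I, meaning susceptible with increased exposure. Where broth and disc conflict, I will run a gradient strip, with gyrA and parC sequencing in reserve. Confirmed resistance replaces the old code. Doubtful isolates that I cannot revive become "not determined", with an explanation.

Only then can I calculate coverage as the number categorised I divided by the number with a determined result. I will show the undetermined count beside it, because losing the suspicious isolates could flatter the percentage.

The 30 mm trigger has not been validated, and the evidence for it is sparse. Plotting our zones against the new MICs will let me place it near the lower edge of the large-zone cluster. I will also give pharmacy our miss rate, which is resistant isolates that passed divided by all resistant isolates, and warn that small numbers make it imprecise.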